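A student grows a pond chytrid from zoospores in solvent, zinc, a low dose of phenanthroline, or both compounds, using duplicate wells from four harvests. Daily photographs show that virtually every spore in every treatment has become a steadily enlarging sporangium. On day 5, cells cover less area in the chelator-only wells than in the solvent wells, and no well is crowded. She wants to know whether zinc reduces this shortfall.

The spores are developing even with chelator alone, and that determines what area can tell us.

Write the covered fraction as A ≈ N[pg + (1 − p)s]/F. Here N is the number of spores, p is the proportion growing, g is the mean area of a growing cell, s is that of a nongrowing spore, and F is the field area.

When a chelator halts development, p approaches zero and A approaches Ns/F, whether the spores are dead or arrested. A metal could then preserve life invisibly. Detecting that would require moving all wells to plain medium and measuring again about four days later.

Here p is nearly one, so A ≈ Ng/F. There is no stalled population to revive, and with equal seeding, differences in area reflect differences in growth.

She can therefore use day 5 directly and calculate A(both) − A(chelator only). She should test this in a beta mixed model with zinc, chelator, their interaction and a random harvest effect. A positive contrast means that zinc improves growth during exposure, possibly just by binding the chelator.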